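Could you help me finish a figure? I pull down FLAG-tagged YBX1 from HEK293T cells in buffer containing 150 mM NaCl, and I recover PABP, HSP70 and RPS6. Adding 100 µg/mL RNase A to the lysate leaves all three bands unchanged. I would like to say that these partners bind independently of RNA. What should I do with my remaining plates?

Use them to repeat the digestion at higher salt. Tightly packed mRNA-protein particles can apparently shield their RNA at 150 mM, even from that much enzyme.

Adjust pairs of lysate aliquots to 150, 450 and 600 mM NaCl. Give one of each pair 100 µg/mL RNase A and the other buffer, incubate identically, then immunoprecipitate. Divide each digested partner/bait ratio by its undigested counterpart. Favor the highest salt at which the control keeps the partner. A drop there reveals an RNA bridge, while a value near one suggests a protein-mediated association.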